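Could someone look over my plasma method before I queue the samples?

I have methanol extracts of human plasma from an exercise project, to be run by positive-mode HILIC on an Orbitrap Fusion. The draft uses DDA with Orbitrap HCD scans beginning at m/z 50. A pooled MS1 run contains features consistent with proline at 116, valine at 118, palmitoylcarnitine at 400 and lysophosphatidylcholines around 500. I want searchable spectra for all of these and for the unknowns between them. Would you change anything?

Best answer: I would raise the main method's first mass to 85 and give the amino acids their own injection.

On a Fusion, HCD ions heavier than about five times the first mass tend to be detected poorly. Your start of 50 would be fine on a Q Exactive, but here it gives good coverage only to around 250, whatever the usual fifteenfold rule suggests. Proline would look healthy while your lipids lost signal from the heavy ions that reveal neutral losses.

First, list the heaviest ions you need. A start of 85 reaches roughly 425, which covers palmitoylcarnitine. The water loss from LPC 16:0 falls at 478, and 478 divided by five is about 96. The boundary is gradual, so test whether those lipids need a separate scan starting near 100.

Second, cover the bottom end. Starting at 85 removes proline's 70 and valine's 72, so reinject the pool with a start of 50 for precursors under about 250. Confirm that both appear there, and that the acylcarnitine marker at 85.03 survives at the edge of the main scan.

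Third, check the effect yourself, because the evidence is thin and labs disagree about it. Acquire proline, palmitoylcarnitine and LPC 16:0 standards from 50, 70, 85 and 100 with identical collision energy, AGC target and maximum injection time. Read the absolute intensities of the large fragments and remaining precursor. If they climb with the first mass, the range was suppressing them. Adopt the lowest value that retains the ones you need.

Fourth, with that value fixed, adjust the energy from stepped normalized settings of 10, 30 and 50%. A residual precursor at 15–45% of the base peak is usually a good sign.

Finally, make mirror plots against library spectra over the masses both cover. Judge the lipids on their own, since excellent amino acid scores say nothing about them.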